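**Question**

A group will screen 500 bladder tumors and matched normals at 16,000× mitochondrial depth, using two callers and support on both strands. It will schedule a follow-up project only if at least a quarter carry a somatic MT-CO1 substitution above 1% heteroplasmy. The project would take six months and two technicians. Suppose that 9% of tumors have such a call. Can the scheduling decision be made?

**Model answer**

The screen counts faint differences across many normal sites, so a low rate of error could contribute many of its positives. In tumor mitochondrial DNA, artifacts marked by excess T>G can pass these filters at 1–5%. An estimate of burden would therefore use 5% unless the lower calls had a normal spectrum.

To spoil this decision, however, added calls would have to lift the result over the required quarter. The figure is 9% with any artifacts included, and removing them could only reduce it. With 500 tumors, sampling error cannot bridge the gap either.

Some calls may well be false, but the answer is the same however many are. The group can leave the project off its schedule without further validation.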